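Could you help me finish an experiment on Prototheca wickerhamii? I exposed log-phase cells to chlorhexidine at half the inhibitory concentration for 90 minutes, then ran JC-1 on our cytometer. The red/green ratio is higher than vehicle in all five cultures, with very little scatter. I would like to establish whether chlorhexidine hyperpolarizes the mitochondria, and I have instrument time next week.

Such readings arise when JC-1 enters cells, accumulates and converts from green monomers into red aggregates. Potential normally drives this, but uptake, efflux and aggregation can also affect the signal. In your species, the depolarizer CCCP can produce a rise too. That observation is limited and unexplained, so your own controls must decide. Tight replicates cannot.

1. Stain vehicle, chlorhexidine and a CCCP dilution series together. Include undyed treated cells for background.
2. Correct and inspect both channels, then calculate F = (sample red/green)/(vehicle red/green) for each culture.
3. Judge CCCP before anything else. An F clearly below 1 provisionally supports conventional interpretation. An F near or above 1 permits no direction, and resembling CCCP would not prove that chlorhexidine depolarizes.
4. Run propidium iodide and DCFH-DA in separate aliquots at the same dose and time. Permeabilization could alter staining, while oxidation only makes mitochondrial involvement more plausible.
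5. Confirm any direction with another probe that passes its own uncoupler check.

If CCCP raises the ratio, write that both agents increased it, suggesting possible mitochondrial perturbation without establishing whether or how potential changed.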